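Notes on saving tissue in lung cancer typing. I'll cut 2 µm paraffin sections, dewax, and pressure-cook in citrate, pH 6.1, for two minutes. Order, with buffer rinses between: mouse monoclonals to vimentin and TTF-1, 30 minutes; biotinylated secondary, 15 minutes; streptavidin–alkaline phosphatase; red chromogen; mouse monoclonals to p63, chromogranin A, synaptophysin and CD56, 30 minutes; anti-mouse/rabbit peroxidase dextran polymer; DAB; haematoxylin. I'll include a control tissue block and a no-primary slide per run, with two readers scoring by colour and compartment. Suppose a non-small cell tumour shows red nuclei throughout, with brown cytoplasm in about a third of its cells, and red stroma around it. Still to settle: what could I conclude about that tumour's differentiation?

Both rounds use mouse primaries, with no stripping step between them, so the anti-mouse polymer could bind first-round antibodies. Brown cytoplasm might then represent vimentin, which some lung carcinomas express, instead of a neuroendocrine marker. The no-primary slide would not reveal this.

The section itself answers the question, though. Appreciable carry-over would also turn the vimentin-rich stroma and the TTF-1-positive nuclei brown or muddy, and both have stayed red. Tumour vimentin would also have picked up red in the first round. I can therefore read the brown cytoplasm as second-round staining.

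Red nuclei mean TTF-1 expression, and the absence of brown nuclei means no evident p63, given a working control block. This favours adenocarcinoma lineage and gives no support for squamous differentiation. Brown cytoplasm means that about a third of the cells express at least one of chromogranin A, synaptophysin and CD56, although the cocktail cannot say which. Red stroma is the expected vimentin staining.

I would record a TTF-1-positive, p63-negative non-small cell carcinoma, favouring adenocarcinoma, with neuroendocrine differentiation in about a third of its cells. As usual, the final name depends on the H&E: organoid nests, rosettes or palisading with a high mitotic count would point to large cell neuroendocrine carcinoma, which can share this profile. No extra section is needed to check for carry-over.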